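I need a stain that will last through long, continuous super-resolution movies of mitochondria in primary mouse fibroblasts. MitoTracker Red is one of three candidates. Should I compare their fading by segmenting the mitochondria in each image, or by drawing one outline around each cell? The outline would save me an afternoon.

MitoTracker Red under nonstop light is what catches my eye. At 0.5 μM in U-2 OS cells under structured illumination, it appears in the endoplasmic reticulum, so a cell outline overstates useful signal. In my fibroblasts, that's a risk to check first.

I'll segment, starting with a threshold on each image and confirming that weak mitochondria stay in and bright reticulum stays out. I'll plot unscaled mitochondrial, non-mitochondrial and whole-cell means together. If the whole-cell and mitochondrial trends split, I'll buy whichever stain holds up best within mitochondria.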